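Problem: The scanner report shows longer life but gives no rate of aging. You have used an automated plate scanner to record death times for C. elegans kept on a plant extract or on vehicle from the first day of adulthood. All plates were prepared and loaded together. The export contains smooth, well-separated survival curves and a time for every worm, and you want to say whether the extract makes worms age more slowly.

Death times from a single run contain no information about variation between runs. Adding worms or bootstrapping by plate cannot supply it.

Cause: Aging rate is usually read from b in the Gompertz hazard, a·exp(bt), but estimates of a and b offset each other. A few extra early deaths on treated plates raise the baseline and flatten the slope. A highly significant slope change may therefore vanish next time while the survival advantage persists.

Remedy: Repeat the experiment with independently grown worms and fresh plates. Fit each run separately from the start of exposure, obtaining the extract-minus-vehicle slope difference, Δb, and its standard error. Compare runs with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then do the same for Δlog(a). Values beyond about ±2 indicate disagreement, although smaller ones do not prove agreement. Write "slows aging" only when a slope reduction of similar size returns. Meanwhile, present the curves and Cox hazard ratio.

This caution comes from limited mouse evidence, so let your repeat runs show how much it matters in worms.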